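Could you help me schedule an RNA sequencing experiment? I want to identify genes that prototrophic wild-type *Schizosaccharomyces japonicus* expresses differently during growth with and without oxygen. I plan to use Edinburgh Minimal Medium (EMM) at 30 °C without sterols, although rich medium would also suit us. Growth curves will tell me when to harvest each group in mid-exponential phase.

Settle the medium first, or you might sequence stalled cells. Although this yeast can approach its aerobic rate in sterol-free anaerobic EMM at 37 °C, success differs between laboratories, and no one has established why.

At 30 °C, preculture anaerobically in oxygen-purged EMM and, separately, yeast extract with supplements (YES). Reinoculate when exponential growth finishes. Include aerobic EMM, and require identically passaged, viable *S. pombe* to stop growing. Keep EMM if growth continues. If only anaerobic EMM fails, grow both groups in YES and time your harvests from those curves.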